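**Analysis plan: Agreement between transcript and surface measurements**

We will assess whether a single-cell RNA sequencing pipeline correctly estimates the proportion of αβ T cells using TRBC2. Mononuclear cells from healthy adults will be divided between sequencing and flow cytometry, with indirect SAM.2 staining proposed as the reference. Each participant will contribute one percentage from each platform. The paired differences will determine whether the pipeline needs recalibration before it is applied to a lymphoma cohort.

**Rationale.** The flow reference will be validated before the pipeline is judged. In indirect staining of healthy T cells, JX1.1 scores close to two-thirds as TRBC2+, whereas SAM.2 scores fewer, at times little more than a third. A low reference would make an accurate pipeline appear to overcall TRBC2. Evidence for the ranking is limited and results differ between laboratories, so we will check it locally.

**Procedure.**

1. We will stain TRBC2 and TRBC1 (JOVI.1) together. Controls will establish that the panel does not weaken JOVI.1 and that each secondary detects only its own primary.
2. Analysis will be restricted to live, single CD3+TCRγδ− events.
3. In several healthy participants, we will require two distinct clusters with few double-negative or double-positive events. Neither a plausible ratio nor agreement with sequencing will substitute for this pattern.
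4. If TRBC1 resolves well but double negatives are numerous, we will compare anti-TRBC2 reagents, including JX1.1, and adopt the one with the best separation. If replacement is impossible, we will try titration and reassess, without assuming that it will work.
5. The reference value will be 100 × TRBC2+ events / all αβ T cell events, including double negatives. We will not normalize to single positives, which leaves bias when cells are missed. Fluorescence-minus-one controls will define background only.
6. We will subtract each reference value from its sequencing estimate and report the mean and spread of the differences.

**Fallback and scope.** Without a validated stain, we will use the TRBC1-negative fraction, labeled as inferred, only for healthy samples with two clean TRBC1 peaks. The lymphoma cohort will require separately validated dual staining. The clone ranking is not established in patients, TRBC1 alone can produce spurious dim subsets, and some tumors stain for neither chain.

**Decision.** We will recalibrate the pipeline only if it disagrees with a dual stain that has passed validation.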